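Motif searches are meant to locate the DNA sites that a protein binds. For a pair of identical proteins, the usual search seeks two copies of the preferred sequence. When the partners sit very close, however, one can prefer quite different bases, and even the commonest paired site may be missed.

A PCR test for papillomavirus integration has a comparable gap. It detects the opening of the viral DNA circle by the loss of a short target sequence. A break elsewhere leaves that target whole, so integrated virus is classed as free.

The mechanisms differ, but each test responds to one version of an event and gives the other versions the same score as nothing at all.

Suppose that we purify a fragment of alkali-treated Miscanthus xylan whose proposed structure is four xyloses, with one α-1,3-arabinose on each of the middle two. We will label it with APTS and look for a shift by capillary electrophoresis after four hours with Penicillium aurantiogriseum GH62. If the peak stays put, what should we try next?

The identification rests on a single enzyme recognising arabinose wherever it sits. GH62 is our search pattern or PCR target, and the side-by-side pair is the version that may fall outside its reach. We could discard a correct structure as arabinose-free.

A longer incubation is unlikely to help. Arabinose can withstand this GH62 at 2 μM for a full day when an adjoining xylose carries arabinose or methylglucuronic acid, possibly because the neighbour obstructs binding. That GH51 can remove it is an experimental finding, and other laboratories' results are mixed.

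Therefore digest fresh aliquots with GH62 and GH51 separately, checking both against known isolated and adjacent arabinoses. If GH62 cuts the isolated control but only GH51 shifts your fragment, suspect crowded arabinose. Confirm that the product runs with linear xylotetraose, and establish the positions by tandem mass spectrometry or NMR.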